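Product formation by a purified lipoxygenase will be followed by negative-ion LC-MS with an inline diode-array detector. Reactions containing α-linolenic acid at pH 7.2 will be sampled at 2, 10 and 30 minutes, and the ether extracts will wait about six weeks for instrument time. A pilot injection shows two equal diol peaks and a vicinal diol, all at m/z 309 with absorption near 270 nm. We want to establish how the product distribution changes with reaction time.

The storage solvent is the most important choice. These diols suggest a 15,16-epoxytriene which, unlike leukotriene A4, can apparently last through a 30-minute neutral incubation and ether extraction. Weeks in methanol, the customary LC-MS solvent, could turn it into a 1:1 pair of 9-methoxy-16-hydroxy artifacts that monitoring m/z 309 would miss.

1. We will extract with minimal acid, remove water and evaporate without heat.
2. Each extract will be held in about 1 mL of dry acetonitrile at −80°C under argon, in amber glass with a PTFE-lined cap. A separate portion will be kept in methanol. Both will be analyzed at two storage ages.
3. LC-MS will monitor m/z 323 for the adducts as well as 309. Acidic aqueous eluents may open the epoxide, so a missing epoxide peak will not establish its absence.
4. For confirmation, portions will be reduced and esterified with only brief methanol contact. We will separate them on silica with 0.7% isopropanol in hexane at 210 nm, then 5% at 270 nm. The expected order is 13-hydroxide, any epoxy alcohol, methoxy pair, 15,16-diol and 9,16-diol pair.
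5. Since adducts and diols share a chromophore, collected peaks will undergo GC/MS as trimethylsilyl ethers, before and after hydrogenation. The unhydrogenated silylated esters have calculated masses of 410 for adducts and 468 for diols. After hydrogenation, the predicted C9 fragments are m/z 201 for adducts and 259 for 9,16-diols.
6. An equal pair that grows in methanol and is absent from acetonitrile will indicate surviving epoxide. Adducts will be reported as artifacts and summed with hydrolysis diols to estimate epoxide formation. The 9,16-diols alone are not proof, since double dioxygenation followed by reduction also yields them.

Survival has been inferred in only one enzyme system, the half-life is unknown, and aprotic storage is untested. We will therefore include a fresh reaction on each analysis day.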